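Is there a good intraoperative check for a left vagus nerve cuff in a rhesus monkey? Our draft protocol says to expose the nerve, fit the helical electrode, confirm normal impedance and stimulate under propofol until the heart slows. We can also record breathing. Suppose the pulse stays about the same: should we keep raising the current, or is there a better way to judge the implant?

Judge engagement by breathing. A well-placed left cuff barely changes heart rate under propofol, so don't chase a slower pulse.

The bigger change to your protocol comes before cuffing. In rhesus monkeys, the left sympathetic trunk usually travels next to the vagus and occasionally merges with it, so your electrode could surround both. There is some weak evidence that this can speed the heart. You also can't rule it out from a flat pulse or slower breathing, since the vagus may be engaged while the two nerves mask each other's cardiac effects.

Free about 3 cm of vagus and track the trunk all the way, suspecting a merger wherever it disappears. Dissect it away and keep it outside every coil. Open the shared sheath only if the nerves are merged, and gently, because you can injure fiber bundles.

With spontaneous breathing, use 30-second biphasic trains (30 Hz, 100 µs per phase) with rests of at least 30 seconds. Increase within 0.2–2 mA, expecting slower breathing from about 1 mA. Should the heart speed up, look for sympathetic tissue in the cuff, reposition it and test again.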